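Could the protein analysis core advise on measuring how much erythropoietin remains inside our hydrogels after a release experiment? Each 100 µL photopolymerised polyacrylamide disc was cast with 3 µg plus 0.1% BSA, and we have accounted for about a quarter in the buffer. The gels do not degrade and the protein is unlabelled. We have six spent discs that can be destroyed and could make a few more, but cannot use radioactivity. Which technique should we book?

Book targeted LC-MS/MS (parallel or multiple reaction monitoring) with in-gel trypsin digestion. Peptides can leave polyacrylamide even when the protein cannot, and the roughly 2 µg potentially remaining is ample. Total protein assays and amino acid analysis would be swamped by the 100 µg of BSA cast into each disc.

- Crush each disc finely, then reduce, alkylate and digest overnight. Analyse the washes too, because routine in-gel protocols discard free protein.
- Quantify two or three EPO-specific peptides against heavy-labelled standards, which are non-radioactive. Avoid glycosylation sites, methionine and cysteine.
- Cast BSA-only blanks and fresh discs containing 0.3, 1 and 3 µg EPO, processed without release, because peptide standards don't correct for digestion or extraction losses.
- Include a blank disc spiked with 3 µg after curing. A much higher signal than from the equivalent cast disc suggests modification or grafting during polymerisation.

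Pilot on fresh discs, then run three spent ones and keep three frozen. Bring your EPO stock and release samples too, since MS may detect released protein that an immunoassay missed.

If MS is unavailable, extract crushed gel overnight and run an ELISA or Western blot. That measures only extractable EPO, so treat it as a lower bound. None of these methods establishes activity.

At this low loading, curing radicals may have damaged or tethered much of the missing EPO. Check by ELISA after illuminating EPO with and without initiator, and if initiator cuts the signal, try soaking it into cured, washed discs instead.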